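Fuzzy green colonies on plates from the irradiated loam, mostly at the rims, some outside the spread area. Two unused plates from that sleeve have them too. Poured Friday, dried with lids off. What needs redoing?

Redo the plates and that round of plating. The loam probably doesn't need sterilizing again, because growth on unused plates and outside the spread area points to contaminated agar. It's most likely airborne mould, such as Penicillium, that settled while the lids were off.

- Bag and autoclave Friday's batch without opening the plates, since green colonies are already sporulating. Clean the drying area and incubator.
- Pour fresh agar into dishes from a new sleeve, in case the old one was the source. Dry them closed for a day or two at room temperature, or open for 20 to 30 minutes in a laminar flow cabinet.
- Replate the loam, ideally from an unopened bag, alongside diluent-only and unopened plates. Incubate at about 25°C for a week, checking from day two.
- Repeat any counts where mould crowded the bacteria. Well-separated counts can stand with a note, but a sterility check needs clean plates. For that check, also plate uninoculated loam after moist incubation, since irradiation can leave a few survivors that may only show after regrowth.

If everything stays blank, carry on. Mould on unopened plates means pouring or storage is still at fault, so try another area. Growth on both diluent and soil plates implicates the diluent or spreading. Only growth confined to the uninoculated soil plates, thinning with dilution, would justify resterilizing and restarting any jars made from that loam. In that case, autoclave it and retest, as a second irradiation can still leave survivors.

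Meanwhile, keep the soil sealed and leave any running jars going.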